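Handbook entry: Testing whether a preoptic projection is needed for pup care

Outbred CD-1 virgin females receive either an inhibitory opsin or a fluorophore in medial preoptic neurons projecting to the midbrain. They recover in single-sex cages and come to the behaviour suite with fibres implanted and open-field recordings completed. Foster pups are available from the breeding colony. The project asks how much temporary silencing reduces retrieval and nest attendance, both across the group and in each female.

Retrieval scores come from an animal that is learning to parent while we measure her. With perifornical urocortin-3 activation, a single unstimulated first encounter can make later care resistant to suppression. A conventional baseline could likewise make this projection look dispensable. The evidence is thin and concerns that one circuit, so pilot both starting orders here when animals allow.

1. Allow no pup contact before testing, including familiarisation or retriever screening. Habituate to the room and tether only. The first encounter cannot be repeated.
2. Run light ON, OFF, ON at fixed intervals, such as one day. This supplies a reference session without letting untreated experience come first, as counterbalancing would for half the cohort.
3. Give fluorophore controls identical light and order, so that they reveal the gain from practice.
4. Put two pups aged one to four days opposite the home nest, and remove them five minutes after first snout contact to limit learning. End the test immediately if one is bitten.
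5. Log pups retrieved, latency, nest time with pups and investigation bout length. Censor the latencies of non-retrievers, because excluding them hides suppression.
6. Test the group-by-session interaction. Look for controls improving and silenced females falling back in session three. An uneventful first session is no reason to stop.
7. Calculate d = OFF − second ON for fraction retrieved and fraction of time in the nest with pups. Correct each for practice with z = (d − mean control d)/s, using the pooled within-group standard deviation of d. Their average is an unvalidated score that rises with suppression.
8. Confirm control improvement, and rule out locomotion, expression and fibre placement as explanations. Compare groups during OFF, since carryover lowers scores.
9. Before treating scores as traits, look for greater spread than in controls and agreement with latency changes, because each rests on one noisy contrast. Report that acute and cumulative effects remain inseparable.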